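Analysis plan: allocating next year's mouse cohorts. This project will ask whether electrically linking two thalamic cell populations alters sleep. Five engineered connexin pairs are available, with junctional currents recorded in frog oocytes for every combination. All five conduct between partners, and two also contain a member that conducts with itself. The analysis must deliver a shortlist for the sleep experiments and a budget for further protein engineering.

All five pairs will remain eligible pending mammalian recordings, because self-coupling in oocytes can be undetectable in mammalian hosts. How often this happens is unknown, so each candidate will be measured. In Cx43/Cx45 double-knockout cells, we will record about ten cell pairs per combination and compare junctional currents with untransfected controls using multiplicity-corrected rank-sum tests. Shortlisting requires coupling between partners and background currents for both members alone, with confidence limits excluding consequential leakage. Engineering funds will go to variants that still self-couple in these cells. Mouse cohorts will include same-variant controls.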